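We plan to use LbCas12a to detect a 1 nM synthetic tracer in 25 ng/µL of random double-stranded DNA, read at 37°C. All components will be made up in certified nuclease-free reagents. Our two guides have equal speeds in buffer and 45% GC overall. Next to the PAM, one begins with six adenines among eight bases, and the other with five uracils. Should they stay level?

Stray nucleases cutting the reporter are an unlikely problem with those reagents.

I would look at the limited enzyme surrounded by possible wrong partners. Whatever a rival engages is unavailable for the intended reaction. Chemists meet this when a bulky amine, added only as a base, attacks the intermediate meant for another amine and lowers the yield.

Your rivals are stretches of background with a PAM and a seed match. Both guides should meet these equally often, but may not lose equal time to them, so the tie in buffer could mislead you.

With AsCas12a, purine-rich, low-GC seeds tend to be slowed only about 1.5-fold, and uracil-rich seeds severalfold, for reasons still unproven. I suspect your adenine-rich guide will pull ahead, although the pattern is untested for your ortholog. To settle it, run both in triplicate with and without the 25 ng/µL background. Subtract no-target controls, find the time to half the fluorescence plateau, and keep whichever is faster with background present.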